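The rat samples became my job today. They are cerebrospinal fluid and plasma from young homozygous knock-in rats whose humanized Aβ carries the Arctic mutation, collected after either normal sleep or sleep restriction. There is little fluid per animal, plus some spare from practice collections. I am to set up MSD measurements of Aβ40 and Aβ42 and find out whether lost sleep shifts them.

My instinct is to cross off 4G8, whose epitope includes the Arctic residue. That would confuse a possible loss of affinity with the performance of a whole assay. Blank signal, access to the epitope and ragged N-termini matter too. For young Arctic mouse brain, 4G8 is tentatively the more sensitive choice despite the mutation. The basis for that is slight, and rat fluids could behave differently, so I need my own check against 6E10.

I will make one spare pool per fluid and divide each between the two kits. Borrowing starting points from mouse work, I will begin plasma at 1:4 and cerebrospinal fluid near 1:25, then titrate. For each fluid and peptide, I want the kit that stays in its quantifiable range at the greatest dilution, gives consistent dilution-corrected values and recovers added peptide. Curves in clean buffer cannot tell me that.

All the rats make the same peptide, so a constant detection bias should drop out of restricted/control fold changes. I will include Aβ42/Aβ40 and label concentrations as calibrator-relative unless I obtain Arctic standards.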